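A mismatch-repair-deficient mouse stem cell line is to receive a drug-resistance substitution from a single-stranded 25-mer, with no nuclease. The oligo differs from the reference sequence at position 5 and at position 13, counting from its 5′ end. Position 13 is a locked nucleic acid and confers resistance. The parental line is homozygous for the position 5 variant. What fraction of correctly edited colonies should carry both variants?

A hasty calculation would predict heavy loss at position 5. Derive the fraction from where that base comes from. Cells usually trim an annealed oligo's 5′ arm, leaving the chromosome to supply the missing sequence. A new substitution there therefore needs three phosphorothioate linkages immediately 3′ of it.

Let r be the chance that the oligo's base survives, and g the chance that the chromosome supplies the same variant. Then p = r + (1 − r)g. This parent is homozygous, so g = 1 and p = 1. Keep the ordinary backbone, select, and confirm by sequencing.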